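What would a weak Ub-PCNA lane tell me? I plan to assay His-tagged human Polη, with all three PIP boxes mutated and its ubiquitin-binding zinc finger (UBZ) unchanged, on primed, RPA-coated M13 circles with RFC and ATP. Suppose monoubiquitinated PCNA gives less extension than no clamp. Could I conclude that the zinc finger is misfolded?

**Best answer:** You have cut the enzyme's contacts with a partner that still gets placed on its substrate. Such a partner can turn from a help into a hindrance, because it takes up room whether or not the enzyme can hold it. Here the loaded clamp probably obstructs the primer end, so you could blame folding and discard good protein.

No, you couldn't conclude that. Under these conditions Polη without PIP boxes extends less with either PCNA or Ub-PCNA than with neither. Even a sound UBZ needs at least one PIP box to give stimulation.

Compare the mutant's no-clamp activity with a reference preparation, and confirm loading by checking that wild type is stimulated with the same reagents. If both checks pass and both clamps reduce the mutant's extension, accept the preparation.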